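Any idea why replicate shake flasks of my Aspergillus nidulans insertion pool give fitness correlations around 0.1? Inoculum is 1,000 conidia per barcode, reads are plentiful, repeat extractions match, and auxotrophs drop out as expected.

My best bet is the liquid culture itself, so I would try plates. The mechanism is uncertain, but germlings clump and fuse without separating and remixing, so a few lucky lineages may contribute most of the nuclei, with different winners in each flask. Auxotrophs still drop out because they never grow, while your inoculum and extraction checks argue against sampling noise.

Check whether a small, different set of barcodes dominates each flask. If counts instead stay close to the input, most mutants are simply neutral, and the correlation is low because there is little real variation. In that case, judge agreement among mutants with phenotypes, or add a selective condition.

Spread conidia evenly over large agar plates and collect the new conidia after two or three days. Sporulation repackages nuclei into separate, mixable units. Scores then include sporulation, so call hits against both the input and matched control plates. Confirm in triplicate that agreement improves in A. nidulans before scaling up.

If you need submerged growth, or your condition prevents sporulation, try these:

- Harvest earlier, at about 16 to 20 hours, before large pellets develop.
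- Encourage dispersed growth with filtered conidia in 0.01% Tween 80 and baffled flasks at 220 to 250 rpm. Talc at 5 to 10 g/L can shrink pellets further.

Should liquid culture remain noisy, pool several flasks per replicate and take the median across independent insertions in each gene.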